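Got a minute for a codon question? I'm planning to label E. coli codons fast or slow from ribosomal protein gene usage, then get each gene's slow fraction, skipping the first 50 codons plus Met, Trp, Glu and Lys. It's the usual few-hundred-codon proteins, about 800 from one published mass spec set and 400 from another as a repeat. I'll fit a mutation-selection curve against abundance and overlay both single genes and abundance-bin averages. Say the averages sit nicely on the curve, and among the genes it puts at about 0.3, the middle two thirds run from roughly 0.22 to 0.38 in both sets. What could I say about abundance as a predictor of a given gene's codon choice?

A gene's slow fraction is a proportion from a limited number of codons, so it would scatter even if your curve were exactly right. A 300-codon protein leaves roughly 210 after your exclusions, giving a binomial standard deviation of about 0.03 at a fraction of 0.3. Your middle two thirds imply a standard deviation of about 0.08. Could short counts explain that? You would need only about 33 scored codons per gene, far fewer than you have. Sampling supplies roughly a sixth of the variance, and removing it still leaves a spread of about 0.07.

So you could say that abundance predicts the average slow fraction well, but is only a loose predictor for a given gene. Genes assigned 0.3 typically sit within about 0.08 of that, a third lie further out, and most of this scatter exceeds counting noise in both sets. The bins look tidy because averaging cancels those gene-to-gene differences. I'd show both layers, with the binomial band around the curve, and report the residual spread alongside the fit.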